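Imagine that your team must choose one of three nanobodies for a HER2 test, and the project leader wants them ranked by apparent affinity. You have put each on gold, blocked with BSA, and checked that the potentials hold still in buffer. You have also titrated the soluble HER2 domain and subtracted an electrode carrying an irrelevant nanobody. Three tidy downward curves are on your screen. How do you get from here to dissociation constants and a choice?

Condition all your electrodes overnight in 10 nM lysozyme in 1× PBS at 4 °C and repeat the titration before you fit, unless you can show that your controls already hold still in protein.

Here is why. BSA does not guarantee an inert surface. A protein can visit the control, wash away, and leave its potential higher. Your buffer checks would never see that. Subtract a control that climbs during the titration, and you add a downward curve that looks like binding. Real signals may be only ten millivolts or so, which means a few stray millivolts can move the plateau, the midpoint and perhaps your choice.

So couple fresh electrodes in buffer with 0.1% BSA, and rinse with that buffer followed by 1× PBS. Give all three candidates and the control their night in lysozyme. In the morning, rinse with 1× PBS and allow 15 minutes in blank sample buffer at room temperature. Rinse with 0.001× PBS and take your baseline there. Each concentration then gets 15 minutes at physiological ionic strength, with the same rinse and reading.

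Please test the outcome, because the recipe rests on one surface chemistry and its mechanism is unsettled. Run spare controls, soaked and unsoaked, through the entire HER2 range and HER2-free matrix. You want the soaked ones inside the scatter of your blanks. Draw each electrode's curve on its own, and make sure the candidates still respond to HER2. Offer them unrelated proteins as well, since different nanobodies can shift opposite ways. Lysozyme is positive and may associate with acidic targets, so screen other dilute blockers if it gets in the way.

Now see which responses fall more than three standard deviations below the protein-exposed control mean. For those candidates, fit ΔE = ΔEmax × c / (K + c), where ΔE is the corrected shift, ΔEmax its plateau and c the concentration. Rank by lowest K, and call it apparent, because incubation and rinsing need not reflect equilibrium.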